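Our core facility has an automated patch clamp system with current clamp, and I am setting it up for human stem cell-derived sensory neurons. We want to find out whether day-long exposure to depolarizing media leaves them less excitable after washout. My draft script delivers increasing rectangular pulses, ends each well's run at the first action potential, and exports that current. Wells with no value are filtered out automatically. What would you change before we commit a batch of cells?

I would change the waveform, the stopping rule and the filter. On any instrument, a sharp current onset can beat sodium channel inactivation, so an impaired neuron may still produce its first spike on cue.

Program both ramps and rectangles for every well, each lasting 1 s, from −60 mV and within an hour of washout. Increase ramp peaks until firing is consistent or a fixed ceiling is reached. Primary human neurons call for 100 pA increments up to 10 nA, but your cells may suit 10 pA up to 1 nA. These settings are unproven on your platform, so pilot them and pick a ceiling below which most control wells fire.

Once the script finds the smallest effective rectangle, have it count spikes at one, two, three and four times that amplitude.

Finally, preserve wells that fire to rectangles but not ramps, exporting them as censored at the ceiling. Your filter would delete the most affected cells. Report the ramp response fraction, using Fisher's exact test, and ramp rheobase for all valid wells and for responders separately.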